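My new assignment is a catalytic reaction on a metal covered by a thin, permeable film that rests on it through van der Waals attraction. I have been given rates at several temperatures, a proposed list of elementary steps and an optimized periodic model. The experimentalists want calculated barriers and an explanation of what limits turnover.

Before submitting anything, I have to decide how the film may move, since nothing here establishes its position during reaction. Left free, it will slide to accommodate each intermediate. Pinned, it cannot make shifts that might really happen. Frozen outright, it cannot even lift, which probably overstates repulsion. Sliding alone can change a barrier by something like 0.7 eV, and I can't assume the direction.

So I'll run two series from the same optimized geometry. One has a fully relaxed film. The other keeps every film atom's starting x and y while z adjusts. Adsorbates and top metal layers relax in both. Each gets separate nudged elastic bands, including reactants crossing inward and products crossing outward, with bare metal as the reference.

Barriers alone won't tell me whether the difference matters. I'll solve a kinetic model for each series, vary forward and reverse constants in pairs, and compare with experiment. If entry limits both, a disputed surface barrier may be harmless. Shared findings can stand, and the others become ranges.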